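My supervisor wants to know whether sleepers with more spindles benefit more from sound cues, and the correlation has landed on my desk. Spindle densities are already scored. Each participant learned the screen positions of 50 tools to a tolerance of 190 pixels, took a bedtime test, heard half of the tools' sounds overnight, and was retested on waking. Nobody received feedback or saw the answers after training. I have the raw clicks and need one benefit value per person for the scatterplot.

The correlation depends on what I call benefit. With that tolerance, people went to bed remembering their own approximate positions, and the sounds presumably reactivated those. Distance from the true position misses much of any sideways movement, even after subtracting bedtime error. I could end up correlating spindles with a score that conceals the stabilization.

So I'll measure the straight-line distance from each tool's bedtime click to its waking click. A person's benefit will be the mean of this drift for uncued tools minus the mean for cued tools.

Before calculating benefit, I'll exclude likely bedtime guesses, using each person's mean error plus two standard deviations as the cutoff, and balance the sets on bedtime error. Pooling conditions, I'll also check that most people's waking clicks lie nearer their bedtime clicks than the targets, on average. If not, the offsets may be noise, and I'll use target error.

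Then I'll test benefit against zero and correlate it with spindle density. Evidence that drift is more sensitive is thin, so I'll show the accuracy-based correlation alongside it, having fixed the primary score beforehand.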